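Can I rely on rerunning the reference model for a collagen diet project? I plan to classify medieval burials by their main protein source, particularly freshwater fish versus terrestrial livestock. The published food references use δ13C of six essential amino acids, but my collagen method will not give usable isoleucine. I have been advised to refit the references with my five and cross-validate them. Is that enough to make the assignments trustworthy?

The refit tells you whether your reference foods remain distinguishable. It cannot restore lost information, and passing it does not establish that those references represent medieval foods.

If you skip it, every burial will get a label even if fish and livestock now overlap. Such overlap does occur: one phytoplankton library loses its reliable diatom–prasinophyte distinction without isoleucine, yet keeps its groups apart without lysine. Your foods could behave quite differently, so let their own data decide.

Run linear discriminant analysis on the references with all six amino acids, then with your five. Before each fit, subtract from every sample its own mean over the amino acids in that fit. Cross-validate, and look specifically at how often fish are called livestock and livestock are called fish. Easily recognised foods elsewhere in the table can keep total accuracy high while that pair fails.

If the pair holds, centre the collagen over the same five and classify it. If it fails, get isoleucine measured, or compare individual centred amino acids between burial groups and leave the foods unnamed.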